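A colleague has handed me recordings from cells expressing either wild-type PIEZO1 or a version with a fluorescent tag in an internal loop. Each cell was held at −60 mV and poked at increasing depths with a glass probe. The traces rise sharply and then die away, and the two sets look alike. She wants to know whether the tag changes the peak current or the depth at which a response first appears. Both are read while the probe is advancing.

I'll compare peaks and thresholds directly from the poking records she already has. Poking is well suited to those measurements.

I did pause at the words "look alike". Similar traces can mislead when someone uses their decay to argue that inactivation is intact. Once the probe stops, the cell relaxes and the force drops, so channels probably deactivate and can hide an inactivation defect. That question would call for pressure clamp. Her measurements, however, are taken during the advance, before the stationary hold begins. Relaxation during the hold cannot alter a value that has already been recorded, so I have no reason to request new experiments.

My plan is the ordinary one.

1. I'll confirm that probe speed, angle and depth increments were the same in both groups, and that cells had time to recover between pokes.
2. I'll exclude recordings with unstable seals or poor access, applying the same criteria without knowing which construct is which.
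3. I'll subtract the baseline from every sweep and measure depth from the point where the probe first touched the cell.
4. I'll define threshold as the smallest indentation that gives a current clearly above noise, using one cutoff throughout.
5. I'll divide each peak by cell capacitance and plot the resulting current density against depth.
6. I'll compare the groups at matched depths, treating each cell as one observation and reporting differences with confidence intervals.

If the intervals are narrow and include zero, I'll tell her that the tag did not detectably change poke-evoked amplitude or threshold. That sentence answers her question and makes no claim about inactivation.

Should she later ask about decay, I'll mention that evidence for masking by poking is mixed, and that she can check by recording both constructs under suction too. For today's job, these files are enough.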